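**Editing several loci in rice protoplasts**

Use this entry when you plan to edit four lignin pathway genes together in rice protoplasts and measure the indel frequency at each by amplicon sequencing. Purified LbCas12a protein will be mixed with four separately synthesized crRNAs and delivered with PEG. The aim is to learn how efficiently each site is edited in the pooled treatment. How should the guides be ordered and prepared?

1. Order each guide as an ordinary crRNA consisting of a direct repeat and its spacer. These molecules are ready for loading as supplied.
2. Add no promoter or ribozymes. Those choices matter when stably transformed rice must transcribe its guides. There, an array with ribozymes only at its ends can edit poorly, and a dedicated Pol II cassette with individually flanked crRNAs is the starting design, checked locally because labs see different results. Here the cell transcribes no guides, so there is no cassette to improve.
3. Load the protein with each crRNA separately under RNase-free conditions, and then pool the complexes. This protects the RNA and keeps guides from competing during loading.
4. Include a mock-treated sample, which reveals the background of PCR and sequencing errors.
5. Plan a separate amplicon for each locus, because guides can differ in activity.
6. Go ahead with the usual PEG delivery using the four standard crRNAs, and report the indel frequency at each site.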